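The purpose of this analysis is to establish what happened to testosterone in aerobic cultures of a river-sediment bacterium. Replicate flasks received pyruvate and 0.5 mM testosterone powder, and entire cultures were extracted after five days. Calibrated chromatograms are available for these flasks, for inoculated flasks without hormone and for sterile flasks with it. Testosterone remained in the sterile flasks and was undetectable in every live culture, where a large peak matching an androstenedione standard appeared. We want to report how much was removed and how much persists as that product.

We will calculate a conventional mass balance from the existing extracts. Extra delivery conditions are needed when a strain leaves a steroid untouched, since that particular pairing may depend on a carrier. Such a result warrants separate tests with tyloxapol, methyl-β-cyclodextrin and no carrier. Here testosterone disappeared from every live culture and a product appeared, so the cells plainly had access to it. No carrier series is planned.

Removal will equal one minus the ratio of testosterone in the culture to testosterone in the sterile control. Because the residue is undetectable, we will substitute the detection limit and report a lower bound.

Product yield will equal moles of androstenedione, less any background in hormone-free cultures, divided by moles of testosterone removed. Both amounts will be corrected for extraction recovery. A yield near one will indicate nearly quantitative conversion, while a shortfall will prompt inspection for other metabolite peaks.

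The outcome will be described as transformation to an accumulating metabolite, with pyruvate present and no carrier. These cultures cannot establish growth on testosterone alone.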